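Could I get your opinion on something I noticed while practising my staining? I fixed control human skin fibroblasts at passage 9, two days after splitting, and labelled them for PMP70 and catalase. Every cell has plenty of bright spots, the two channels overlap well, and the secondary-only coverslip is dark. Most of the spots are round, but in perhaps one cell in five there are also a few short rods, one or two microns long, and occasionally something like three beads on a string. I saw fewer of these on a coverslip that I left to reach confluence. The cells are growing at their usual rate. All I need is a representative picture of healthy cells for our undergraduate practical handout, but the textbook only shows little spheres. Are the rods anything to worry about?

No, the rods are a normal feature of healthy, growing fibroblasts. Peroxisomes multiply by elongating, constricting and then dividing, so your short rods and beads on a string are just what those intermediate stages look like. They are common a day or two after splitting, when cells are making new organelles, and become scarcer as growth slows, which fits your confluent coverslip. Textbooks tend to draw only the simplest form.

Your staining sounds good, too. Plenty of spots containing both PMP70 and catalase means that the peroxisomes are present and importing their enzymes, and the dark secondary-only coverslip shows that the secondaries aren't producing the signal. A division defect looks quite different, with long tubules or chains dominating in most cells. You don't need any more controls for this.

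For the handout, use the coverslips you already have. Pick a well spread cell with mostly round peroxisomes and a rod or two, and photograph it with a 60x or 63x oil objective. The thin cytoplasm away from the nucleus usually gives the clearest view, and a maximum projection of a short z stack helps if the spots aren't all in focus. Keep the exposure just below saturation so that neighbouring beads stay distinct. Show each channel in greyscale beside a green and magenta merge, which works for colour-blind students and leaves the single channels readable when photocopied, and add a 10 µm scale bar.

I'd include an enlarged inset of one beaded peroxisome, since students who do the staining will probably find them and ask the same question. The caption could read: "Peroxisomes in healthy human skin fibroblasts, labelled for the membrane protein PMP70 and the matrix enzyme catalase. Most are round, while elongated and beaded forms are normal stages of growth and division."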